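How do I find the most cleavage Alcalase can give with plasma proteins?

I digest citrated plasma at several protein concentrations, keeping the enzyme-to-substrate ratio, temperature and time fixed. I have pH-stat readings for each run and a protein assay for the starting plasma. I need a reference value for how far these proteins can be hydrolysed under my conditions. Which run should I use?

Most people would pick the most dilute run, but plasma's small solutes can depress measured hydrolysis by around a third even there. Dilution never reduces their ratio to enzyme.

Instead, dialyse cold against distilled water (cutoff about 14 kDa), replacing the water until it stays near 1 µS/cm. Remeasure protein, then recalculate dilutions and enzyme doses. Digest dialysed and untreated plasma at your lowest and highest loadings. The dialysed runs supply your reference. Evidence across plasma sources is thin, so let the paired runs show how much yours is affected.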